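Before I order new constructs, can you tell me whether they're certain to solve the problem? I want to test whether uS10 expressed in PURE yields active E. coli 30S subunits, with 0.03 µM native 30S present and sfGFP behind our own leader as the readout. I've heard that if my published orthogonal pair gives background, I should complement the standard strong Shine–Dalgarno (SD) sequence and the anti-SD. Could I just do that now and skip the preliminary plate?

No, it isn't certain, and you may not need it. Leak from published pairs in PURE differs by lab, from none detectable to about 10% of normal expression.

Complementing both sequences cuts leak roughly fourfold with reconstituted E. coli subunits and sfGFP in PUREfrex 2.0, where it also gives a usable readout beside dilute native 30S. Whether it beats your pair with native subunits and your leader is unsettled. It may work by weakening pairing with the native anti-SD, so it might not help if your leader supports SD-independent initiation.

Run your current reporter and a normal-SD version with 0.03 µM native 30S and 0.3 µM 50S, alongside a no-30S blank, each in triplicate. Expect the normal version to be bright and yours to be much dimmer. What matters is whether yours exceeds the blank. If so, try the complemented pair with 0.5 µM bS1, on which its signal strongly depends, and repeat the plate.

Hold the order for now. With a blank-level reading and signal from matched subunits, test uS10 using your existing constructs.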